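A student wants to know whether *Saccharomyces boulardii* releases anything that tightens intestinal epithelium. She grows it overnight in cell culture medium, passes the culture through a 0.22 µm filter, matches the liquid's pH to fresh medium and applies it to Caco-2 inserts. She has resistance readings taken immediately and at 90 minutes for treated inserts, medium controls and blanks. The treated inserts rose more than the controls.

Current crosses the liquid, the support and the monolayer in series, so their resistances add:

R(measured) = R(liquid) + R(support) + R(monolayer).

When live yeast sit on Caco-2 cells, readings climb nonspecifically for roughly six hours, possibly because the accumulating organisms contribute a fourth term. One reading cannot separate that effect from a junctional change, and tracer flux is then needed. Here, however, the 0.22 µm filter removed the yeast. Nothing settles or multiplies, so the ordinary equation holds.

A blank insert in the corresponding liquid supplies the first two terms. Subtracting it and allowing for membrane area gives the transepithelial electrical resistance:

TEER = (R(measured) − R(blank)) × area.

Inserts start at different values, so each is divided by its own first reading:

Q = TEER(90 minutes) / TEER(0).

Handling also shifts resistance, and the controls capture that shift. The treatment effect is therefore 100 × Q(treated) / mean Q(control). If this reliably exceeds 100 across independent preparations, she can report that the supernatant tightened the barrier to ions.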